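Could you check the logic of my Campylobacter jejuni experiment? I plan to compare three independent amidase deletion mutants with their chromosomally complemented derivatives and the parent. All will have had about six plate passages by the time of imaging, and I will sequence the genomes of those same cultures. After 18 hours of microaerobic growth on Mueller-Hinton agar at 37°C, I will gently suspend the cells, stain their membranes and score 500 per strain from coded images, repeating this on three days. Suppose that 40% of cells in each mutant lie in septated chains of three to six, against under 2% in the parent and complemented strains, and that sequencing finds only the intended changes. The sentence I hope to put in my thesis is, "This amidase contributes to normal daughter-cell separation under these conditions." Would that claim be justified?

A difference of 40% against under 2%, in three mutants on three days, is far beyond counting error with 500 cells per strain, and coded images keep your expectations out of the scoring. What matters is whether the deletion causes the chains and whether the chains reflect incomplete separation.

On cause, C. jejuni gives you a real reason to think about passage history. Its homopolymeric tracts switch genes on and off frequently, and changes in shape or surface properties can arise within a few passages. Yet an unrelated change would have to appear in all three independent mutants and then disappear in each complemented derivative. Your strains are matched for passage, and you are sequencing the cultures you image. Sequencing can miss a minority variant, but such a variant is very unlikely to follow that pattern. Rescue by chromosomal complementation also argues strongly against a polar effect on neighbouring genes.

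On the chains themselves, this organism can clump, and stressed cells can elongate. Neither readily produces rows of three to six cells joined end to end with septa between them, which your membrane stain lets you see. The parent and complemented strains also undergo the same growth and handling. Suspension might break some chains, but that would tend to make you underestimate the defect. Failure to separate is, moreover, what one would expect from losing an enzyme of a class that cleaves septal peptidoglycan.

Your wording asks no more of these results than they can give. Saying that the amidase contributes allows for the 60% of cells outside chains and for other enzymes sharing the work. You do not claim that it acts directly at the septum, which would need other evidence, and you confine the statement to the conditions tested.

If the results come out as you suppose, I would be confident that the claim is justified. Run the experiment as designed and use the sentence as it stands.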